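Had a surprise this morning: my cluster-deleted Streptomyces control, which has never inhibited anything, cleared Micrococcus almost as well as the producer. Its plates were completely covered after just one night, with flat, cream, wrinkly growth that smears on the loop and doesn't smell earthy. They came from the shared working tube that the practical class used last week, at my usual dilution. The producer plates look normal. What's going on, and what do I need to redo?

Your working tube is almost certainly contaminated, probably with Bacillus, which forms wrinkly cream lawns overnight and often inhibits Micrococcus. A Gram stain should settle it today, showing rods, perhaps with endospores, instead of branching hyphae.

Autoclave the tube and affected plates after checking. Restreak the deletion strain from an untouched master stock, confirm the deletion by PCR, and make private, single-use aliquots. If there is no master, first rescue an isolated Streptomyces colony on agar with 25 µg/mL nalidixic acid and purify it twice.

Repeat this assay with producer and control side by side, using fresh diluent and a diluent-only plate. Redo anything else inoculated from that tube since the class, and warn its other users. Earlier results with normal-looking controls still stand.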